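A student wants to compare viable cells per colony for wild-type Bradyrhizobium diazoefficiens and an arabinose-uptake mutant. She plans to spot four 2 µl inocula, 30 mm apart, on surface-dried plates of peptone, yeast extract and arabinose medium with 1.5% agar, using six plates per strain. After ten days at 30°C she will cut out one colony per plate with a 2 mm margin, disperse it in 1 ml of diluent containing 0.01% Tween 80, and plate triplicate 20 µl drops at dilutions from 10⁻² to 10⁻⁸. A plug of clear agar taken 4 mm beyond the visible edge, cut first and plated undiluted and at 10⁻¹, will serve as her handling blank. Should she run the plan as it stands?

Let's start with whether the colony we cut out contains the whole population. Bradyrhizobium is motile, so cells leaving the visible colony would both lower our count and turn up in the blank. But swimming needs soft agar, typically about 0.3%, and swarming needs a soft, moist surface. On dried 1.5% agar we have no good reason to expect either. A 2 mm margin should collect the colony, and a plug 4 mm out, cut first, is a reasonable handling blank.

Could the neighbours interfere? Over ten days small nutrients diffuse for centimetres, so spots 30 mm apart will share a supply. However, each plate carries one strain in the same layout, so the mutant cannot be fed or outcompeted by the wild type. Taking one colony per plate also gives us six separate plate replicates. Nor should the mutant simply fail to grow, since peptone and yeast extract provide other carbon sources. If it grows less, that is the difference we came to measure, and ten days is a sensible time for this slow grower.

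Next we should ask whether the dilutions will catch both strains. A 20 µl drop is one fiftieth of the suspension, so if we assume 10⁹ viable cells in a colony, we get about 20 colonies per drop at 10⁻⁶. The full series gives that same count for anything from 10⁵ to 10¹¹ cells, which leaves ample room for a weak mutant or a large wild-type colony.

That leaves dispersal. This organism makes exopolysaccharide, and the amount can depend on carbon supply, so the strains might clump differently, with each clump counting as one cell. The plan already disperses the colony in Tween, though, and nothing we know suggests that this will fail. It is the ordinary limitation of a viable count, and we acknowledge it by reporting colony-forming units per colony, with the triplicate drops averaged into one value per plate.

None of these concerns gives us a reason to change the design, and I am fairly confident it will deliver a sound comparison. She should run it as it stands.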